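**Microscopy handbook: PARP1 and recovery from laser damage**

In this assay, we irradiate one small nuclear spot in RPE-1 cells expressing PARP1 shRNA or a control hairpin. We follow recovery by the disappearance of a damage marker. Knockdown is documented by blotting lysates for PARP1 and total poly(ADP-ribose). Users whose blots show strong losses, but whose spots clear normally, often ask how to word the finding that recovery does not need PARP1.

1. Examine the spot before wording anything. Lysates average over whole cells, while a small lesion can concentrate whatever enzyme survives.
2. Fix both lines before irradiation and at intervals from the first minute through recovery, keeping the laser dose identical. PARP1 normally arrives quickly, but a single early image would confuse delay with absence.
3. Stain for endogenous PARP1 and its product, poly(ADP-ribose). Avoid expressing tagged PARP1, which would replenish the pool you depleted.
4. Measure spot intensity minus the intensity of an undamaged nuclear region, using fixed, unsaturated settings. At each time with clear control recruitment, divide the knockdown value by the control value. This estimates how much recruitment remains.
5. Compare that curve with local polymer. Enzyme accumulation accompanied by polymer suggests continuing activity, although PARP2 can contribute too. No established percentage of knockdown guarantees an empty spot, so check your own cells.
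6. If either signal persists, describe the requirement as unresolved and repeat the imaging in knockout cells. Normal recovery supports dispensability only when local function is demonstrably suppressed.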